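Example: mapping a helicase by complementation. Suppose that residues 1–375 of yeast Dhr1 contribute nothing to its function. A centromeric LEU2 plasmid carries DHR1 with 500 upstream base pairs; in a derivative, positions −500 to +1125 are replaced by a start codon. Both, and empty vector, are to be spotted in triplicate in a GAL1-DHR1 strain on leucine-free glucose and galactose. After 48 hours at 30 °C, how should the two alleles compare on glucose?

The obvious reading is that the two alleles should grow equally well. Glucose represses the chromosomal GAL1-DHR1 copy, leaving the cells dependent on the plasmid for this essential helicase. Positions +1 to +1125 encode exactly 375 residues, so the new start codon is in frame with the remainder, and a protein lacking only a dispensable region should complement.

That prediction requires the shortened protein to be made in adequate amounts. A modest drop in abundance might be tolerated, so it matters how large a drop this construct would cause. The deletion begins at −500, and the plasmid carried only 500 upstream base pairs. It therefore removes the entire supplied promoter and the 5′ untranslated region along with the first 375 codons. A start codon allows translation of a message, but does nothing to get that message transcribed. Stray transcription from the vector might supply a little protein, but on a plasmid kept at roughly one or two copies per cell, it cannot be relied on to support normal growth.

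On galactose, all three transformants should grow, because the chromosomal copy is expressed. On glucose, full-length DHR1 should support good growth, while empty vector should give only faint residual growth as existing Dhr1 is diluted out. The derivative will probably resemble empty vector, or grow somewhat better if stray transcription is appreciable. Triplicates would simply reproduce that defect.

To test the region itself, keep the promoter and native start codon and delete only positions +4 to +1125. Giving both alleles the same C-terminal tag would allow their protein levels to be compared by western blot.

As built, the derivative should grow much worse than full-length DHR1 on glucose because it lacks a promoter, even though residues 1–375 are dispensable.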